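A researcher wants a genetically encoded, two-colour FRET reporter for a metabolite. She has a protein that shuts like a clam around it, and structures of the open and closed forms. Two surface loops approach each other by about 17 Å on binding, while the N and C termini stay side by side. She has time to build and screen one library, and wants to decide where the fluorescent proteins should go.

**Which attachment sites should she choose?**

She should fuse donor and acceptor to the termini, leaving the binding protein intact. The loops move more, but two bulky insertions can spoil folding or closure, even where small dyes are tolerated.

**How could stationary termini give a signal?**

Efficiency is E = 1/[1 + (r/R0)^6], where r is the separation and R0^6 is proportional to the orientation factor κ². Closure can rotate tightly tethered fluorophores, changing E at constant distance. This explanation is likely but unproven.

**What should she screen, and what counts as a hit?**

She should cross all her native and circularly permuted donors with all her native and permuted acceptors, since good pairings are hard to predict. In full emission spectra at low and high ligand, a hit shows donor and acceptor peaks moving reproducibly in opposite directions, with either sign. She should confirm it by donor lifetime. The evidence favouring termini is narrow, so if the library fails, exposed loops away from the pocket come next.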